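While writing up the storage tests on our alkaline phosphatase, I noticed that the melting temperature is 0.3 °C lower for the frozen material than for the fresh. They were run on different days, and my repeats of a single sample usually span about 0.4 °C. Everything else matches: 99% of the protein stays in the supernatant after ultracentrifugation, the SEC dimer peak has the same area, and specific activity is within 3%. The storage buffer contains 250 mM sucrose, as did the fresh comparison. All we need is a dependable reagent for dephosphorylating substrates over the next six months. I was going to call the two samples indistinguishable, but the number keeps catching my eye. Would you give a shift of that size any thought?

No, I would call them indistinguishable too. A 0.3 °C difference is smaller than the 0.4 °C spread you get from a single sample, and running on different days usually adds further variation. Your other measurements bear more directly on whether the reagent works, and they show that it has stayed soluble, dimeric and active. I wouldn't repeat the melts.

For the write-up, you could say: "Frozen and fresh enzyme were indistinguishable within the precision of the assays. Melting temperatures, measured on separate days, differed by 0.3 °C, compared with a typical replicate range of 0.4 °C. After thawing, 99% of the protein remained soluble, the SEC dimer peak area was unchanged, and specific activity was within 3% of the fresh value." Add the storage temperature and time frozen so that it is clear what you tested.

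For the next six months, keep the same sucrose buffer and freeze the stock in single-use aliquots under the conditions you tested, avoiding frost-free freezers because of their warming cycles. Mix each aliquot gently after thawing, as sucrose and protein can end up concentrated at the bottom of the tube. Keep today's specific activity and assay conditions with the box, so that if a dephosphorylation ever looks incomplete, one quick assay will tell you whether the enzyme is responsible.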